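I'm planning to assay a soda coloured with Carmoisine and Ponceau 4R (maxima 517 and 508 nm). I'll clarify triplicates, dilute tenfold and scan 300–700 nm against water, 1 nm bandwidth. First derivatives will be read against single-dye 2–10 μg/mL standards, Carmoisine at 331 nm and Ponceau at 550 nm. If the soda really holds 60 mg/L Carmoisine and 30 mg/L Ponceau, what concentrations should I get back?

A first derivative isolates one dye only at a wavelength where the other's spectrum has zero slope. Your 331 nm setting should meet that condition, since it lies at about Ponceau's ultraviolet maximum. However, Carmoisine's visible zero crossing is at its peak, 517 nm. At 550 nm both dyes are on their descending flanks, so their negative derivatives add, and your single-dye calibration assigns the whole signal to Ponceau.

The diluted sample holds 6 μg/mL Carmoisine and 3 μg/mL Ponceau, so this contribution is substantial. The apparent Ponceau concentration in the soda will be 30 + 60r mg/L, where r is the ratio of Carmoisine's derivative to Ponceau's at 550 nm for equal concentrations. A rough estimate of r is 0.5 to 1, and your standard spectra will give the actual value.

Expect about 60 mg/L for Carmoisine, but very roughly 60–90 mg/L for Ponceau. To recover the true 30 mg/L, read Ponceau at 517 nm, confirming the exact crossing on your Carmoisine standards.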